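An immunologist would assume that depleting the trafficking protein Sec22b simply blocks delivery from the endoplasmic reticulum. I read that it can also nearly erase endosomes carrying IRAP, perhaps by misrouting it. Losing IRAP alone harms antigen presentation, so the blocked route may be overrated. What I take away is that an intervention needn't respect its intended purpose.

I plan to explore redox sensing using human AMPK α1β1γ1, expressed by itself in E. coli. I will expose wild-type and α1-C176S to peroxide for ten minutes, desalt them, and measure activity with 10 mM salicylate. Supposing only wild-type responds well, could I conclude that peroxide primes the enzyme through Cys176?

I would be assigning a whole defect to one lost function, when functions that share machinery often fail together. My mutation is the knockdown, and peroxide sensing is the intended route. My missing endosomes are a particular fact about AMPK: wild-type acquires about 60% β1-Ser108 autophosphorylation in bacteria, and C176S acquires none detectably. That phosphate stabilises salicylate's pocket, so I'd expect this result even without peroxide. Oxidation during expression might explain the phosphate, but that is untested.

So I couldn't conclude it. I'll blot the untreated proteins for pSer108 and total β1, and check that A-769662 plus AMP activates the mutant, which should still be functional. Then I'll dephosphorylate both, verify that they match, and compare each with and without peroxide.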